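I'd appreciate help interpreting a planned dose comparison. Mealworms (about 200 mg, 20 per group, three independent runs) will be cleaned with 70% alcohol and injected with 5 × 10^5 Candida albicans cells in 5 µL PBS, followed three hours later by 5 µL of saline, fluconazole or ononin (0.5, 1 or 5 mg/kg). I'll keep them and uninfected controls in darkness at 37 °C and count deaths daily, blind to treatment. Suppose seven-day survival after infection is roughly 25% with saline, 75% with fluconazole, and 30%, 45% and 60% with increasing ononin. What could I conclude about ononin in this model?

You could conclude that ononin improves survival of Candida-infected mealworms in a dose-dependent way, provided the three runs agree. With 60 larvae per group, 60% against 25% at 5 mg/kg is convincing, 45% at 1 mg/kg is suggestive, and 30% at 0.5 mg/kg is indistinguishable from saline. The top dose appears somewhat less protective than fluconazole, although that gap is too small to establish firmly.

Could the injected fluid itself be killing them? Ten microlitres is about 5% of body mass, split across two injections three hours apart, which larvae this size should tolerate. Every infected group also receives the same volume, so it cannot create a dose trend. The fluconazole group's 75% survival after both injections shows that most deaths with saline are due to infection.

I would present Kaplan–Meier curves with a log-rank test for trend, stratified by run, and adjusted comparisons of each dose with saline. The result would establish protection in this model, with fungal counts from larvae the natural next step towards learning how it works.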